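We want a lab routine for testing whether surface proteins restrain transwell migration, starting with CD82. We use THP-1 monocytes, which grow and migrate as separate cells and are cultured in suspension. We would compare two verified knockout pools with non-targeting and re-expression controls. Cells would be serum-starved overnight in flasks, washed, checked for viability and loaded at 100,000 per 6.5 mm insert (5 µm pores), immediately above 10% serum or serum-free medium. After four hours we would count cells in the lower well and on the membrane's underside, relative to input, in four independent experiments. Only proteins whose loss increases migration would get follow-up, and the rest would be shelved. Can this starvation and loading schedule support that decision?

Because negative results will be shelved, the main concern is whether the schedule could hide an increase in migration. Immediate loading could do so if cells needed to recover from enzymatic detachment, or if dispersal erased the cell contacts through which a protein restrains movement. These THP-1 cells grow in suspension and migrate singly, however, so washing neither digests their surface proteins nor dismantles a structure they need to rebuild.

Overnight starvation could harm one genotype more than another, but viability is checked before loading and counts are normalized to input. Two knockout pools and re-expression address differences unrelated to the target. Proliferation is also a poor candidate for distorting the result, since a doubling time of roughly one and a half to two days allows only about 6–8% growth in four hours, and differences between genotypes would be smaller.

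Crowding or slow settling might compress the response. The insert has about 0.33 cm² of membrane, and 100,000 cells of 12–15 µm diameter would cover only a third to a half of it. They should settle within tens of minutes, leaving most of the assay for migration. Pores of 5 µm require active deformation, which limits passive passage, and the serum-free wells can reveal increased basal motility even if serum drives a strong response.

Finally, losing CD82 could alter adhesion, changing whether migrated cells cling to the membrane or drop off. Counting both the underside and the lower well captures either outcome.

None of these concerns calls for a different schedule. It can support the decision about which proteins to pursue as restraints on THP-1 transwell migration, and I recommend proceeding as planned.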